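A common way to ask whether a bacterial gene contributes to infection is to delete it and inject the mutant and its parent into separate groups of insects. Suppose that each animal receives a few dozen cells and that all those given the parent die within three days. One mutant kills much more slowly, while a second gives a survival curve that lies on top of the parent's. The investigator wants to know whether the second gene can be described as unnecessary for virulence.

The telling detail is that no insect survived the parent. Even a few dozen cells of a highly lethal bacterium can saturate the assay, probably because a mildly weakened strain still overwhelms the host. The slow mutant shows only that large defects are visible. Reduce the parent's dose in threefold steps until about 5–10% of animals survive, then compare the strains side by side at that dose and at three times it, confirming inocula by plating. Until then, report only that no difference was detected at the dose tested.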